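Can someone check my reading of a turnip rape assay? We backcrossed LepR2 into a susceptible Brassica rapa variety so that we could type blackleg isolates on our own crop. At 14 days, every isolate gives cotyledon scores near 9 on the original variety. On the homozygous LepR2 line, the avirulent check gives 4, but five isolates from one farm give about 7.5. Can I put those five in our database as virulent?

I would log them as undetermined for now. You have shown that they damage your particular line, which could happen even if LepR2 recognizes them. In canola, the surrounding genome can blunt a resistance gene enough to add several points to an avirulent isolate's score. Other avirulent isolates hardly shift, so your check may simply be one of those. That knowledge rests on few isolates, and I can't say whether your variety does the same, but you can find out.

Get authenticated seed of a line with strong LepR2 expression, such as the Topas introgression line, plus Topas itself. Sow them beside your material. Run your five isolates, several known avirulent ones and a virulent one, scoring around 32 lesions across eight seedlings at both 10 and 14 days.

By the second reading, everything should top about 8 on Topas. On Topas with LepR2, look for roughly 2–5 from the avirulent checks and over 8 from the virulent one. If your five group with the avirulent checks, your line misled you. If they approach their scores on plain Topas, enter them as virulent.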